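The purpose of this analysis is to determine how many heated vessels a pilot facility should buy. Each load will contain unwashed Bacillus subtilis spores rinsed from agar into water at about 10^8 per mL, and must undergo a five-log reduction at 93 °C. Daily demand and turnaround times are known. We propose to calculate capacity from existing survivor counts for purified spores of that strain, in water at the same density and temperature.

Capacity depends on the hold, and the proposed data risk making it too short. Crude plate-grown spores outlive purified ones under these conditions, so we could buy too few vessels.

Before costing, we will run paired survival curves on unwashed and purified portions of two independent harvests, matched for preheating, storage and viable count. The longest directly observed five-log time will be the provisional hold. Daily loads per vessel equal operating time divided by the sum of hold and turnaround. We will fix the feed preparation in the specification and order only after verifying that hold in a full-size load.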